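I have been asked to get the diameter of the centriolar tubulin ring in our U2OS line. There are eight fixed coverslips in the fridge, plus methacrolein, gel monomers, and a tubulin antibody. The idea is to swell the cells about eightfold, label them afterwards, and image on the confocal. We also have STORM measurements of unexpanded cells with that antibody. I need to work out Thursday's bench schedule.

My instinct is to leave the coverslips anchoring over lunch, but that would spoil the measurement. Prolonged methacrolein restricts dense structures, probably by overfixing them. After a few hours, a centriole expands only about fivefold inside an eightfold gel, so dividing by eight would put me roughly 40% low. Even 20 minutes costs around 15%. This is the step that needs a timer, with the PBS already poured.

1. I will anchor in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes. Cutting it to a couple of minutes also gives small rings, and merging it with gelation can break up the tubulin signal.
2. I will aspirate at once and give three PBS washes of 5 minutes each.
3. I will set the gel for 1 hour at 37 °C, using PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% APS, and 0.15% TEMED.
4. I will denature at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl, and 50 mM Tris, pH 6.8.
5. Then I will wash, expand, stain, expand again, and measure how much the gel has grown.

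How will I know that the centrioles kept up? I need about 20 seen end-on, all measured at the same level. Their mean diameter divided by our STORM diameter is the local expansion, and it should equal the gel factor. I also want unbroken staining and a second, concentric marker whose diameter ratio to tubulin is unchanged.

If the factors differ, I will run coverslips at 3, 7, 10, and 20 minutes before touching denaturation. I am looking for agreement with the gel, which need not mean the widest rings. There is little evidence behind this timing, so I will repeat the check whenever our fixative or sodium acrylate batch changes.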